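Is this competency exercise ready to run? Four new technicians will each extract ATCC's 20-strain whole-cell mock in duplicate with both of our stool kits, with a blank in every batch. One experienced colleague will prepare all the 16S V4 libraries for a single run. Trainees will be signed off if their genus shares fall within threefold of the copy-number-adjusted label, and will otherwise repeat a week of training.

Best answer: You might expect objections about library and run effects, but one person preparing one run keeps those small.

What troubles me is that every departure from a single product's stated value will be charged to the operator. Control materials can have quirks of their own, and these reappear however well the work is done. A test with only one such material can't tell them from a fault in technique that everybody shares.

This particular mix can yield Bacillus at around five times its nominal 6%, even by methods that perform well on other samples. That is beyond your limit, and it depresses the other genera too. All four trainees could work flawlessly and fail, and you would conclude that they had been badly taught. The excess is unexplained and the evidence is limited, so you need to find out how your lot behaves with your kits.

Before running it, add a whole-cell mock from another supplier, such as Zymo's eight-bacterium standard. Have an experienced person extract both mocks in duplicate with both kits, and sequence a matching DNA standard to expose errors arising after extraction. If both kits severely distort ATCC in the same direction while recovering the other mock, document that and use ATCC to grade neither people nor kits. If both mocks fail throughout, look into the shared steps before testing anyone. Then apply your threefold rule to the mock that experienced hands can recover, and reserve retraining for those who miss it.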